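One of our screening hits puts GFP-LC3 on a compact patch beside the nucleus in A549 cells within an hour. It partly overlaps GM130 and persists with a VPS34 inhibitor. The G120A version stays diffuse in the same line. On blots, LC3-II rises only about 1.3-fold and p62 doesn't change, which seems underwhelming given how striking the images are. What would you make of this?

This looks like LC3 conjugation directly onto Golgi membranes, a form of CASM (conjugation of ATG8 to single membranes). That needs G120, bypasses VPS34 and usually spares p62. The blot fits, since concentrating a small LC3 pool in one patch looks dramatic.

I'd test it with SopF expression or 100 nM bafilomycin added 30 minutes beforehand. Losing the patch implicates the V-ATPase and ATG16L1, while persistence in FIP200-knockout cells excludes canonical autophagy. Include monensin as a positive control, and check that your VPS34 inhibitor blocks starvation puncta. If the patch resists SopF and bafilomycin, try both reporters in ATG5 knockouts, since endogenous lipidated LC3 might outcompete G120A. Drug-induced patches with both would mean lipidation is dispensable.

Because lysosomes also cluster beside the nucleus, co-stain for TGN46 and LAMP1, then disperse the Golgi with nocodazole and see which marker LC3 follows. A trans-Golgi location would explain the partial GM130 overlap.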